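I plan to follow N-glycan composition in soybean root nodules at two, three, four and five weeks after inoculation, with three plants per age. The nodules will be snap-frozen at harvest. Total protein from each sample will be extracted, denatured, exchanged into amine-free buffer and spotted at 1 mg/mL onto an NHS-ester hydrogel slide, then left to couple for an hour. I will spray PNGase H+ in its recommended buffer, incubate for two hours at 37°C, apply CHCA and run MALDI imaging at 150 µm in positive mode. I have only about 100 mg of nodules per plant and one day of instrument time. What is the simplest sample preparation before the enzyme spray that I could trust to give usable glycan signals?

The tempting option is to let the spots couple, dry them and spray, since we have already exchanged the buffer. Let's ask whether we could believe the resulting spectra.

If we saw a convincing sugar ladder, it need not have come from protein. Nodules contain starch-derived oligosaccharides and may carry free N-glycans, some with exactly the masses we want. Buffer exchange should remove much of this, but carryover could vary with age and resemble a developmental trend. Because our protein is covalently attached, washing can remove the remainder with little loss.

If we saw almost nothing, we might blame plant core α1,3-fucose, but PNGase H+ tolerates it. Folding should not block access after denaturation, and competing amines have been removed. Material is unlikely to limit us either, since a 1 µL spot at 1 mg/mL takes only 1 µg of protein.

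Salt is harder to dismiss. Amine-free does not mean salt-free, and coupling buffer or residual denaturant would dry exactly where we want to measure. It could suppress ionization and spoil the CHCA crystals. A neutral or alkaline residue could also pull the tiny sprayed volume away from the acidic pH this enzyme needs. That gives us a strong reason to wash before digestion, because washing afterwards would remove the released glycans.

Do we need more? Leftover NHS esters could capture enzyme, but coupling is poor at acidic pH, so blocking should add little. Plant N-glycans lack sialic acids, so we need no stabilization, and extracted protein needs no antigen retrieval.

So we should couple for the hour in a humid chamber, wash the slide in three changes of ultrapure water for about a minute each, dry it and spray. I expect usable sodium adducts of the abundant oligomannose and xylosylated, fucosylated glycans. I am fairly confident about those, and less so about minor species. As precautions, we should mask duplicate spots from the enzyme to reveal pre-existing sugars, and include horseradish peroxidase spots to read first, which will tell us whether release and detection worked before we spend the instrument day.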